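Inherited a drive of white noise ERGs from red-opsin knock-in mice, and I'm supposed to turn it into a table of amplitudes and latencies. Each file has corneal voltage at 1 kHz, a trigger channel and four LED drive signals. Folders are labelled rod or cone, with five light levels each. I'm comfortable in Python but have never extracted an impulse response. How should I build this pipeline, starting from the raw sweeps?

Cross-correlate the stimulus with the voltage to get the impulse response. First cut sweeps at the triggers, detrend, reject artefacts and average repeats of the same noise sequence.

Convert the LED drives to rod or cone contrast using the calibration. Without it, use one strongly modulated LED, mean subtracted, remembering that it may run opposite to the targeted receptor and invert your result at every level.

With stimulus s and response r, compute irfft(rfft(r) * conj(rfft(s)), n=len(s)) and divide by len(s) * var(s). For nonperiodic noise, use scipy.signal.correlate(r, s).

Plot lags of 0 to 250 ms before choosing peak windows. From roughly 2.5 cd/m², rod traces can resemble inverted cone responses, fooling a peak picker. This varies between labs, so check against your dimmest rod and negated cone traces, and tabulate inverted levels separately, unflipped.

For the rest, measure the first trough (N1) from baseline, the following peak (P1) from N1, and both latencies. Export one row per eye, stimulus and level, flagging traces where odd and even sweeps disagree.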